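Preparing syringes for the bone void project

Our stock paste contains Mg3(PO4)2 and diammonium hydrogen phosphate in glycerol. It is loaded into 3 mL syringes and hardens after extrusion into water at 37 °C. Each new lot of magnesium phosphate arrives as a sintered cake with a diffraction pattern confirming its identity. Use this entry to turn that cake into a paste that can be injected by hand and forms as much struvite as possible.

Above all, keep most of the powder coarse. Milling everything finer can nearly eliminate struvite without improving conversion. Fines apparently restrict incoming water, even in small specimens, favouring dittmarite with its one crystal water over struvite with its six.

1. Crush the cake, sieve below 355 µm and dry-mill for roughly an hour. Check for a median near 13 µm by laser diffraction in isopropanol, because mills differ.
2. If handling is poor, wet-mill a separate portion in ethanol to 3–4 µm, dry it and substitute it for about a quarter of the Mg3(PO4)2. This improves cohesion and eases injection, probably because tighter packing frees liquid. Fines alone can make injection harder.
3. Make every candidate with salt at 20% of powder mass and 2.95 g of powder per mL of glycerol, so that the recipe does not confound the comparison.
4. Record plateau force in our 3 mL syringes, since even stiff pastes may extrude completely. Accept the lowest workable fines content, because fines reduce struvite.
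5. Quantify struvite, dittmarite, newberyite and residual powder by Rietveld refinement after three and seven days in water. Struvite may increase with time while dittmarite persists.
6. Divide each weight fraction by its molar mass and calculate conversion as P/(P + 3R). Here P is the summed moles of the three products and R is the moles of residual Mg3(PO4)2. Counting magnesium prevents bound water from inflating the apparent conversion.
7. Repeat the force and phase measurements on stored syringes, because paste can stiffen and form dittmarite over weeks. Dry ingredients and moisture-tight packaging may help.

Verify each lot, as this guidance rests on little evidence. The water explanation is inferred, and milling also alters crystallinity. Do not extrapolate to coarser powders or water-mixed cements, or assume that more struvite performs better in the body.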